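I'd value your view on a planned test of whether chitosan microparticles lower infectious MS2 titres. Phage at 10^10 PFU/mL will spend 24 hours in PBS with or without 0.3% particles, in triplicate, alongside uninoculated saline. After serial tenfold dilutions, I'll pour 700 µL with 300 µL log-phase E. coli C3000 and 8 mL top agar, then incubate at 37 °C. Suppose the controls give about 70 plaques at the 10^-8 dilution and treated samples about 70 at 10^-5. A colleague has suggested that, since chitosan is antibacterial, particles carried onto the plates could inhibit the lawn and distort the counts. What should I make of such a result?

Start with the titres. Seventy plaques from 0.7 mL is 100 PFU/mL in the plated dilution, so the controls contain 10^10 PFU/mL, matching your input, and the treated samples contain 10^7 PFU/mL.

Your colleague's concern depends on how much chitosan reaches the plate. A 0.3% suspension is 3 mg/mL. Even if you remove none of the particles, the 10^-5 dilution holds only 30 ng/mL, so 700 µL delivers about 21 ng. Spread through the 9 mL overlay, that is a little over 2 ng/mL. Chitosan generally needs roughly tens to thousands of micrograms per millilitre to inhibit E. coli, and it is less active near neutral pH, where it loses much of its charge. You are therefore several thousand times below even the low end of that range.

The plates themselves would tell you the same thing. Inhibition would produce a thin or patchy lawn, whereas hiding a thousandfold excess of phage would mean that some 70,000 infectious particles had yielded only 70 discrete plaques. Carryover might affect undiluted or barely diluted samples, but you are not counting those. Meanwhile, full recovery in the controls shows that 24 hours in PBS does not account for the loss.

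Provided the triplicates agree and the saline plates are free of plaques, you should read this as a real reduction: the microparticles lowered the recoverable infectious MS2 titre by 3 log10, or 99.9%.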